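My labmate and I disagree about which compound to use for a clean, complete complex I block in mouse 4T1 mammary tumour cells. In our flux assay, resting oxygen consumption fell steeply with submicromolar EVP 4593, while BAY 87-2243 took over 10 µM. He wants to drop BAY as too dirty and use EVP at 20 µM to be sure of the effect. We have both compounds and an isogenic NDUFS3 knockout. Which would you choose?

Those concentrations cannot tell you which drug is cleaner. BAY 87-2243 can require around 20 µM in mouse cells and remain specific. EVP 4593 often needs only a few hundred nanomolar or less, so 20 µM could be a hundredfold excess that hits other targets. Evidence across lines is limited, so test both in 4T1.

Repeat the titrations, bracketing 200 nM for EVP and reaching at least 20 µM for BAY. Follow each inhibitor with oligomycin, an optimized FCCP dose, and rotenone plus antimycin A. Remove that final background rate from every FCCP reading and express treated values as a fraction of vehicle. For each drug, keep the smallest dose that leaves almost nothing. Your resting measurements can overstate how complete the block is.

Next, culture both genotypes at those doses for 72 hours with pyruvate and uridine. Score each as 100 × (1 − treated fold growth / vehicle fold growth), and reject any treatment that inhibits the knockout. If both compounds pass, use both, each at its own dose.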